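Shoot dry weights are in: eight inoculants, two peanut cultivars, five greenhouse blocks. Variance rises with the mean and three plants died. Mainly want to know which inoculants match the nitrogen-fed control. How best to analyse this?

I'd analyse log dry weight and compare each inoculant with the nitrogen-fed control using confidence intervals. Logging usually steadies this kind of variance and gives results as a percentage of the control. A nonsignificant difference doesn't show a match, because noisy data produce that too, so treat it as a non-inferiority question.

Fit block, cultivar, treatment and the cultivar by treatment interaction, with one value per pot. In R, that is lm(log(weight) ~ block + cultivar * treatment), with block as a factor. If cultivars were grouped within blocks, use a mixed model with a random block by cultivar term. Check the residual plot, and if the spread is still uneven, allow separate variances with nlme. A gamma GLM with a log link is a good alternative if you want ratios of arithmetic means.

Before looking at the comparisons, decide what counts as matching, for example at least 80% of the control. Use emmeans to get Dunnett-adjusted contrasts within each cultivar, with one-sided 95% lower limits, and back-transform them. An inoculant matches if its lower limit exceeds 0.80. It falls short if its upper limit from a two-sided interval is below 0.80, and otherwise it is unresolved. With five blocks, expect several unresolved results. Averaging over cultivars tightens the intervals, but only do so if they respond similarly.

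Treat the three dead plants as missing if the cause was unrelated to treatment, since the model copes with slight imbalance. Don't enter zeros or add a constant to log them. If the deaths cluster in one treatment or look like nitrogen starvation, report that as a result and rerun with low weights substituted to see whether the conclusions change.

For the figure, plot each ratio and its interval by cultivar, with lines at 1 and your margin. If you have an uninoculated, nitrogen-free control, check that it is clearly smaller than the nitrogen-fed one. Otherwise, seed reserves or background nodulation could make a poor inoculant look like a match.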